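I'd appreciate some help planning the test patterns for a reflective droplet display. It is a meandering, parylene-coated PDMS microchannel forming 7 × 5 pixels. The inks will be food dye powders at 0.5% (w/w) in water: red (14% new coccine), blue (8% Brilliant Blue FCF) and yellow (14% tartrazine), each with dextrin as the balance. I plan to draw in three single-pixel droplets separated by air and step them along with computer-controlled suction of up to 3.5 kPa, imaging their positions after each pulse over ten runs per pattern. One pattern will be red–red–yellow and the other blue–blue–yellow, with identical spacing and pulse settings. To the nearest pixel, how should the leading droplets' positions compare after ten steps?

Each step depends on how much of the suction goes into overcoming pinning at the menisci and how much drives viscous flow, so the question is whether swapping red for blue changes either appreciably. The inks contain only 0.07% new coccine or 0.04% Brilliant Blue, with 0.43% or 0.46% dextrin. Both are about 99.5% water, and their viscosities should differ by well under 1%. If each step is about one pixel, you would need a consistent difference of roughly 5% per step to accumulate half a pixel over ten steps.

Wetting is the more plausible source of a difference, because Brilliant Blue is somewhat amphiphilic and could lower surface tension or adsorb to the parylene. However, it is a highly soluble, sulfonated dye present at only about 0.5 mM, so I would expect a surface tension change of a few percent at most. That affects only the capillary part of the resistance, and should matter mainly if your pulses barely dislodge the droplets. The parylene also largely prevents uptake into the PDMS, and both patterns have the same number of menisci and the same compressible air gaps.

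I would expect the leading droplets to be at the same pixel after ten steps, about ten pixels along if you calibrate for one pixel per pulse. Occasional sticking at a bend may shift an individual run, but there should be no consistent colour-dependent offset. You can use the same settings for both patterns, with suction comfortably above the level that starts them moving.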